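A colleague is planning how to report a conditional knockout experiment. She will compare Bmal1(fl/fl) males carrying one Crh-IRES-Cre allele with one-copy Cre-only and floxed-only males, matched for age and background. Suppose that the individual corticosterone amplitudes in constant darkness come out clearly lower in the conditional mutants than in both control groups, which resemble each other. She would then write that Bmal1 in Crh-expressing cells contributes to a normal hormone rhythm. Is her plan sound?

Data like these arise when Cre removes a floxed segment in some or all of the cells that express it, and the loss changes hormone output. Cells that escape deletion keep their protein, so the measured difference reflects whatever deletion took place.

That becomes a problem when someone reads a normal rhythm as showing that the gene is dispensable. In floxed males, one copy of this driver can leave BMAL1 in paraventricular CRH neurons, whereas two remove it and blunt the rhythm in darkness. Results differ between labs, so a person with a null result should stain their own one- and two-copy mice, and use homozygous Cre-only controls if two copies prove necessary.

Her supposed result, however, is a clear defect against both controls, and she claims only a contribution. Incomplete deletion cannot explain that away. The Cre-only group accounts for the driver at the same copy number, and the floxed-only group accounts for the floxed allele. Her inference holds whether many cells or only some lose the protein.

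She can follow the ordinary steps.

1. She should confirm genotypes and check that all groups share the same housing and collection schedule, with samples balanced across assay plates.
2. She should find daily amplitude and peak time for each mouse, since a group average can look flat merely because peaks are scattered.
3. She should compare the mutants with each control group, treating the mouse as the unit of analysis and reporting the differences with confidence intervals.
4. She should keep her wording. It doesn't claim that deletion is complete, that the effect is as large as complete loss would give, or that the paraventricular nucleus is responsible, since CRH cells exist elsewhere too.

The plan is sound. She should keep the one-copy design and, given that result, report the contribution without breeding homozygotes.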